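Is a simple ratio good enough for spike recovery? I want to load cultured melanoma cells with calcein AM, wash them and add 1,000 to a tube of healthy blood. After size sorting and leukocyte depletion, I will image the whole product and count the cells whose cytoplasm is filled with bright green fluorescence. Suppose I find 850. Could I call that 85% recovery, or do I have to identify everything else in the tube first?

Yes, that would be 85% recovery, and you can leave the rest of the tube unidentified.

The makeup of the background matters when events are recognized by a DNA dye and then interpreted by the markers they lack. In healthy blood that has been size-sorted and leukocyte-depleted, about half of the nucleated background consists of bare nuclei. They take up DNA dye and lack lineage markers, so a count made by exclusion confuses them with erythroblasts or marker-negative tumor cells.

Your count rests on cytoplasm filled with a label that you put into the tumor cells before they met the blood. A bare nucleus has no such cytoplasm. Whether it arrived with the donor's blood or was released from a cell broken during processing, it cannot meet your criterion. A spiked cell that ruptures loses its calcein and is properly counted as a loss.

Divide the green cells recovered by the 1,000 added, multiply by 100, and report that as your percentage recovery.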